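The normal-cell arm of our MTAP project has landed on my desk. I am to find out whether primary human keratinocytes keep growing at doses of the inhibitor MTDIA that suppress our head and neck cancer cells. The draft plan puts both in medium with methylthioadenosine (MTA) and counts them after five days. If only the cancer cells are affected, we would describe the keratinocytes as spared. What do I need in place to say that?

Mostly I need more time. Prostate cancer lines cultured with MTA appear untouched by MTDIA at four to six days, then respond at nanomolar doses by day 12. Our apparent selectivity could therefore be a difference in speed. Responding cancer cells would tell me that the compound works, but nothing about how long keratinocytes need. The timing in primary cells is unsettled, so I should leave a day 5 negative open.

I will set up triplicates in keratinocyte medium with vehicle, 20 µM MTA, 100 nM MTDIA, and the two together, adding any higher dose we intend to claim is tolerated. I cannot omit MTA, since prostate cultures stay insensitive even at day 12 without it. I will renew medium and compounds every 48 hours, count viable cells every four days, and replate with room to grow.

Clearly fewer cells with both compounds than with MTA alone will mean that the keratinocytes respond. I am ordering enough cells for 12 days and will base the selectivity comparison on that final count.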